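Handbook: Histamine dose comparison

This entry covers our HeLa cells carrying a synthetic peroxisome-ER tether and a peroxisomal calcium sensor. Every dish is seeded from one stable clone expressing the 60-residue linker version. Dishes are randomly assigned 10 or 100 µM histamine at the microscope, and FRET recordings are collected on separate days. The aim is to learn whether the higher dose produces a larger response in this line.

1. Compare the doses directly. Comparisons between linkers need ACBD5 depletion and localization matching, because linkers can alter targeting and peroxisome position while native contacts hide differences. Here every dish starts with the same tether in the same clone, so those additions are unnecessary.
2. Record baseline and peak, and subtract to obtain the rise, so that starting levels remain visible.
3. Average each dose within each day, because cells imaged together are not independent.
4. Report the paired difference across days with its confidence interval, which answers the dose question.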